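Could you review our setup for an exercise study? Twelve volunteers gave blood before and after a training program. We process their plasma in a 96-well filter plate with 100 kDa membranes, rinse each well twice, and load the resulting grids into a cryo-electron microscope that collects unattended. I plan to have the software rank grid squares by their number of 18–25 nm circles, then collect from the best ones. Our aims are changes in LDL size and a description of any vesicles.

Please replace that ranking rule before the first run. A filter plate separates by the same principle as a spin unit, so your rinsed wells will still hold antibodies, fibrinogen and some albumin. In projection, these form a mottled layer over the LDL. Your software could rank protein texture highly while missing real particles, and pairing the visits will not reliably cancel that error.

For plate samples, select thin vitreous ice in which you can make out VLDL as filled, bilayer-free spheres of roughly 30–80 nm. Calibrate the score against hand-marked pilot images. Treat the small circles as unconfirmed, and do not penalize squares that lack vesicles.

Reserve unfiltered plasma from both visits for LDL sizing by NMR. For vesicles, put another aliquot over a 35 nm size exclusion column, detect bilayers, and fit diameters with a Hough circle transform. Those fractions lose LDL as well as protein, so exclude them from the LDL endpoint.

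Support for this masking is qualitative and limited to one imaging setup. Test yours by running the detector on matched additions of purified LDL to buffer and to plate retentate.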